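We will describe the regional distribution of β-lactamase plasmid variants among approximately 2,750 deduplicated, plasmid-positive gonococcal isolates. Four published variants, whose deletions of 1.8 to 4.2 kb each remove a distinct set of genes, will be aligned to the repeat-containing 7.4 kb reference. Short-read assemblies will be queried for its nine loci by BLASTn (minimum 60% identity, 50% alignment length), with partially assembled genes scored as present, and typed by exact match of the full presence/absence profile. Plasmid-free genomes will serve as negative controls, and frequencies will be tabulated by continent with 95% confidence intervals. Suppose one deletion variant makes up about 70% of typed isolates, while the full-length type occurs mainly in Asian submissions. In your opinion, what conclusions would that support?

Gene-by-gene typing grew up on single-copy chromosomal loci, where assembly is dependable and a missing hit usually means a missing gene. I need to ask whether that holds for a small, multicopy plasmid with repeats.

My first concern is that repeats will collapse or break contigs, making full-length plasmids look deleted. That would matter greatly if I were typing by contig length. Here, though, unique sequence between repeats should still assemble, usually at good depth, and partial genes count as present. To mimic a variant, an assembly would have to lose exactly its set of genes and retain all the others. Sporadic dropout would mostly yield untyped profiles, so I cannot see it manufacturing a 70% majority.

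Could a remaining repeat or a homologue instead make a deleted gene look present? The thresholds are permissive, but aligning the four variants will reveal remnants that pass them, and the plasmid-free genomes test for background matches. With distinct gene sets removed, I expect the profiles to remain separable.

That leaves me with who was sequenced. Deduplication does not remove outbreak clusters or preferential sequencing of resistant isolates. These could shift the pooled percentage appreciably, beyond the roughly two points of binomial uncertainty, but they limit generalisation without undermining the description of this collection.

I would conclude that one deletion variant predominates among these typed, plasmid-positive isolates, and that the full-length type is associated with Asian submissions, provided its share within Asia exceeds its share elsewhere. I would report the untyped fraction and contributing countries alongside each continent's frequencies. The types describe gene content, so rearrangements or duplications with the same profile will be grouped together. The result supports the intended regional description, though it does not establish population prevalence, an Asian origin or a fitness advantage for the common variant.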